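A yeast geneticist mapping a protein with a tethered DNA-cutting enzyme would naturally take free enzyme as a steady background. But I read that a mutation can make that control cut more, so dividing by it makes intact binding seem lost. My takeaway is that a score can move through its divisor alone.

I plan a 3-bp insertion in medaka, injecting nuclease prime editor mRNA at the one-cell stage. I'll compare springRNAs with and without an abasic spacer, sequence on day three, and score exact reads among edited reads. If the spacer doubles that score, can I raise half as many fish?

My divisor is exposed to the treatment too, and could manufacture a difference. The spacer corresponds to the mutation and edited reads to the control, except that mine would shrink, flattering the guide and leaving me short of founders.

In zebrafish, unlike cultured human cells, the spacer curbs scaffold copying without detectably adding exact alleles, whereas a pegRNA's short homology arm gives several times more. For medaka that is only a suspicion. I'll add a pegRNA with a 13-nt arm, sequence about ten embryos individually per design, and set fish numbers from exact reads over all reads, measuring germline transmission separately.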